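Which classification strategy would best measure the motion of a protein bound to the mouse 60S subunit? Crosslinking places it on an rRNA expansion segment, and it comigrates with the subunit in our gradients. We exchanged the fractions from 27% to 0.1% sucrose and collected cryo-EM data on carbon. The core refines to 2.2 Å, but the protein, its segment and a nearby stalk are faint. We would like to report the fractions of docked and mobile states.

Those fractions might measure handling damage. With so little sucrose, isolated subunits can become disordered at the surface while keeping an excellent core, even on a carbon support. Classification cannot tell you when that disorder arose. Several faint features on one side make contact with an interface worth suspecting.

Make another sample before counting states. Combine fresh fractions with five volumes of buffer containing 9% sucrose, which brings your 27% to 12%, and choose its KCl to finish at 90–100 mM. Ultrafilter once to approximately 2 µM, with no washing. Dilute tenfold into your usual buffer without sugar just before vitrification, so that 1.2% remains.

Draw equally sized particle sets from both datasets and low-pass filter the maps to around 6 Å. If the segment and protein strengthen, your original mobile population was probably inflated by preparation. Run focused classification on the better-preserved sample, expecting some true motion to persist. This guidance has only a narrow basis in human subunits, so check that your state fractions hold at a neighbouring sucrose concentration.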